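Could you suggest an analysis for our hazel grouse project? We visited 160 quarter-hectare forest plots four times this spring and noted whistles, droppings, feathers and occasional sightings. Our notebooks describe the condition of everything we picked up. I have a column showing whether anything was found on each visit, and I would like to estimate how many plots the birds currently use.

Go back to the separate signs. Your combined column treats last autumn's feather and a whistle from beyond the boundary as proof, which tends to inflate occupancy.

1. Keep a 0 or 1 for each sign, plot and visit.
2. Grade each observation by fixed rules. Confident sightings and unmistakable, still-warm droppings could be unambiguous. Other apparently fresh droppings, feathers and whistles are ambiguous. Clearly old material and whistles not clearly inside score zero.
3. Fit z ~ Bernoulli(ψ) for plot occupancy and y_s ~ Bernoulli(z·p_s + (1−z)·f_s) by MCMC, giving each sign s its own true detection probability p and false detection probability f. Fix f at zero for unambiguous records. These confirm plots and let the model distinguish the rates. This step matters most, since merely separating signs changes little.
4. Run posterior predictive checks for each sign, then compare refits with pooled signs, with all f at zero, and with only sightings as confirmation.

The model assumes independent signs given occupancy and faultless confirmations. If confirmations are scarce, simplify it and try different priors.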